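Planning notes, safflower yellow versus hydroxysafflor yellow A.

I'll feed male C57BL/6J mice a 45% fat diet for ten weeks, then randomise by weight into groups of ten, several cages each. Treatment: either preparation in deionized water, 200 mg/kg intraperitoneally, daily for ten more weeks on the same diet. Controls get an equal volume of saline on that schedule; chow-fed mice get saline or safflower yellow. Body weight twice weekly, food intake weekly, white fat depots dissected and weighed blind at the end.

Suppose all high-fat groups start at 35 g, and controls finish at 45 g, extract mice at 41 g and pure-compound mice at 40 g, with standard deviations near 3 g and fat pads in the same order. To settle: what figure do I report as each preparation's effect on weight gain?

The comparison assumes that everything except the test material cancels between the high-fat groups. Seventy daily intraperitoneal injections could cause stress and peritoneal inflammation that restrain weight gain. However, controls receive the same handling, punctures and volume, so that burden is already included in their 10 g gain.

The vehicle does not cancel exactly, because treated mice receive water and controls receive saline. Assuming 10 mL/kg, the pure compound is at 20 mg/mL, or roughly 33 mM, which is clearly hypotonic and could irritate locally. Yet about 0.4 mL equilibrates quickly and is a small part of a mouse's daily water turnover. To explain the result, it would have to suppress gain by 4 to 5 g, with corresponding loss of fat. That is unlikely without appreciable peritoneal injury or illness. Dissolving both preparations in saline would remove the mismatch at little cost.

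Irritation by the preparations themselves would also escape the saline control, but nothing given suggests it for these water-soluble materials. Sickness severe enough to account for the difference would probably show as poor condition, adhesions at dissection or weight loss in the chow-fed mice given safflower yellow. Food intake will help show whether reduced eating contributes.

The figures to report are therefore the differences from the high-fat saline group over the treatment period. Controls gain 10 g, extract mice 6 g and pure-compound mice 5 g, so safflower yellow reduces gain by 4 g, or 40%, and hydroxysafflor yellow A by 5 g, or 50%, at 200 mg/kg intraperitoneally. The corresponding 9% and 11% describe final body weight and should be labelled separately. Each difference has a rough 95% interval of ±2.8 g before allowing for cage effects. The fat pads support reduced adiposity, while the 1 g gap between preparations is too small to rank them.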